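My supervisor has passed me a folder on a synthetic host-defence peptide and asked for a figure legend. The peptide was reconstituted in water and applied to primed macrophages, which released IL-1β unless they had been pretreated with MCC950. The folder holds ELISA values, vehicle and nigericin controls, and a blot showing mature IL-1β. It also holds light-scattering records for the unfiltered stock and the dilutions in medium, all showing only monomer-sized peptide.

A hurried dismissal of this as a particle artefact would throw away a sound result. That worry applies when a hydrophobic peptide, such as candidalysin, stays suspended in water, masking its activity and provoking NLRP3 through engulfment. Starting in neat DMSO is then the remedy, although experience varies among labs and each preparation needs checking. Here the scattering records supply that check, since even the unfiltered samples contain only dissolved peptide. I will keep the water stock and write that release was MCC950-sensitive, supporting NLRP3 involvement in these cells.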